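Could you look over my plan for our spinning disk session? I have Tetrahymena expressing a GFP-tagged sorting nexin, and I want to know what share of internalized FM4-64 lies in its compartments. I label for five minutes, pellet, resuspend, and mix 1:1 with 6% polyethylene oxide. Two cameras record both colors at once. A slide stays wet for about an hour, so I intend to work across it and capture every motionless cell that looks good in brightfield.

Choose your cells in the FM4-64 channel. Immobilized Tetrahymena can look healthy in brightfield while developing apparent multivesicular phagosomes that collect dye. These become more common with time under the coverslip, especially in polyethylene oxide. If they lacked your protein and held half the measured dye, your score would halve.

1. Watch a pilot slide for phagosome-sized, stained bodies with smaller vesicles inside, distinguishing them from ordinary food vacuoles and posterior endosome clumps.
2. Fix a rejection rule, and replace slides before affected cells become common.
3. With the GFP display off, focus through each candidate. Capture only cells with few or none of these bodies. Reject whole cells, since their other trafficking may be disturbed.
4. Log rejections and minutes since mounting.
5. Threshold each color separately in single planes. Divide the dye intensity inside both masks by the dye intensity inside the dye mask.

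The artifact has only been described qualitatively, so check its effect by plotting your scores and rejection rate against slide age.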